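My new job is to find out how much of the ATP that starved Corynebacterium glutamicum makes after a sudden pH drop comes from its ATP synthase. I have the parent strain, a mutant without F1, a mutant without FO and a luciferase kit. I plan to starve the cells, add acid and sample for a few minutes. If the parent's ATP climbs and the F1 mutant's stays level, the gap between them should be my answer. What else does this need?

A quick subtraction would credit the whole rise to the synthase without my knowing whether the mutant can make ATP normally by other routes. In starved Zymomonas mobilis ZM4, the F1 deletion is flat after acid, but its fold rise is also weak after glucose, which needs only glycolysis. The FO deletion responds to both.

Why the weak response? Protons might leak through unpartnered FO and disable metabolic enzymes, or the mutant might keep more ATP through starvation, shrinking the fold change. Neither explanation is established, and I don't have to choose between them to plan my controls.

The pattern is known in ZM4 and may not carry over to Corynebacterium, so I should check my own cells. I'll starve all three strains identically, give each a glucose pulse alongside the acid pulse, and compare absolute ATP per biomass before and after. A smaller rise to a lower level than the parent's flags an impaired blank, though a normal rise doesn't validate one.

I'll leave both mutants unsubtracted and describe a rise that vanishes without F1 as consistent with synthase activity, with no percentage attached.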